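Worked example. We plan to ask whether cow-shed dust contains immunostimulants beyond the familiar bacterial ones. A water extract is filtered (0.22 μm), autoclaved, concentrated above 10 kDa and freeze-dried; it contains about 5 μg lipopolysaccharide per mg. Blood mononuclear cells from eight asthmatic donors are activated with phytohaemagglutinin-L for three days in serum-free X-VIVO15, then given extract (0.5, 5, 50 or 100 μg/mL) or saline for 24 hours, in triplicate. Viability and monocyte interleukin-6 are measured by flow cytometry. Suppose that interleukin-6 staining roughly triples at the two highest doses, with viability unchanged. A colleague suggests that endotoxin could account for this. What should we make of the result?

The extract differs from saline in its familiar bacterial components as well as in anything novel. At 5 μg per mg, the four doses deliver about 2.5, 25, 250 and 500 ng/mL of lipopolysaccharide. Processing offers little protection, since endotoxin passes a 0.22 μm filter, substantially survives autoclaving and forms aggregates retained above 10 kDa. Phytohaemagglutinin activation is shared with the control, but this exposure does not cancel.

Monocytes often respond near maximally to a few ng/mL, so a rise confined to the highest doses might seem to implicate something else. However, that sensitivity depends on lipopolysaccharide-binding protein, normally supplied by serum. Serum-free medium can shift the response considerably towards higher doses, and three days of activation may alter it further. Even so, 250 to 500 ng/mL is ample to triple interleukin-6 staining.

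The extract therefore stimulates monocytes, but endotoxin is the likeliest explanation, and the result gives no evidence of a novel stimulant. The next experiment should compare extract with lipopolysaccharide matched for endotoxin activity in the same medium, each with and without TLR4 blockade. Activity surviving a blockade that abolishes the lipopolysaccharide response would indicate something additional, although bacterial lipoproteins and peptidoglycan would still need excluding.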